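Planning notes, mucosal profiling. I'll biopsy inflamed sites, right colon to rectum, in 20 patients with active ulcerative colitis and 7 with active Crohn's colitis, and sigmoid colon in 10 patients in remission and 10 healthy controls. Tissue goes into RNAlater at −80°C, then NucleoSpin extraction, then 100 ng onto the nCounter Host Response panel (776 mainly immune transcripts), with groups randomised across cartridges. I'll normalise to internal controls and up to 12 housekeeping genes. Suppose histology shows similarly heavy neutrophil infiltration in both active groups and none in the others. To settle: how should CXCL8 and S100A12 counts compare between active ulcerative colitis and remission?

I'm comparing mucosa full of neutrophils with mucosa that has none. S100A12 comes mainly from neutrophils and inflammatory monocytes, while CXCL8 is strongly induced in those cells and in inflamed epithelium and stroma. Neutrophils carry little RNA, but these transcripts start from a low baseline and have other sources in active lesions, so bulk tissue should show them clearly.

What else differs between my groups? The active biopsies run from right colon to rectum, whereas all the remission biopsies are sigmoid, and randomising cartridges won't cancel that. To explain or erase the contrast, though, location alone would have to shift these genes about as much as active inflammation does, roughly tenfold or more. The strong regional gradients mainly involve patterning, transport and metabolic genes, and both my targets are low throughout uninflamed colon. I can check using just the sigmoid and rectal cases, but I expect the same answer.

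Would normalisation cancel properly? Inflamed tissue has less epithelium and more leukocytes, so housekeeping counts per 100 ng may differ. Averaged over the stable reference genes, I'd roughly estimate a bias under twofold, enough to alter the fold change but far too small to reverse it.

I therefore expect both CXCL8 and S100A12 counts to be markedly higher in active ulcerative colitis than in remission, roughly tenfold or more, with CXCL8 probably rising most. Remission counts should sit near healthy levels and may approach background, making the exact ratios less certain than the direction.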